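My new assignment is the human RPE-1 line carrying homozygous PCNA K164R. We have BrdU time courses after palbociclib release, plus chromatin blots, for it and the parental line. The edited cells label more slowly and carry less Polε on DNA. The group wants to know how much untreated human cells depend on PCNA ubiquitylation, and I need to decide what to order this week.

I need RAD18 knockout reagents first, because these two lines can't separate missing ubiquitin from a poorly functioning protein. Fission yeast is my warning. There, K164R acts like a weakened PCNA. Its slow overall synthesis isn't matched by deleting Rad18, and its low Polε isn't matched by deleting either Rad18 or the SUMO ligase Pli1. What rad18Δ does show is modest: tardy late-replicating regions, less loaded clamp and more single-stranded gaps.

The literature is inconsistent and human cells may differ, so I must test this here. I'll knock out RAD18 in both lines and blot denaturing lysates for residual PCNA ubiquitylation, since other ligases may contribute. SUMO will need its own control. I'll also distinguish late entry into S from slow passage through it.

I'll blame ubiquitin loss only for defects present in both single mutants and no stronger in the double. If the knockout's total BrdU looks normal, I'll still compare late regions at equal genome completion, measure late-S chromatin PCNA and probe gaps with S1 nuclease. Until then, I can report only that the edit impairs replication.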